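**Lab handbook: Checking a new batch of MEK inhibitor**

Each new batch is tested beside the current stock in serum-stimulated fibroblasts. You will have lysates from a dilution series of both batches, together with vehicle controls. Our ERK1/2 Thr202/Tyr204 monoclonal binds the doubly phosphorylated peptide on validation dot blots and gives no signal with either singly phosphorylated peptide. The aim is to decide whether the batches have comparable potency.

1. Use an ordinary Western. Separating phosphoforms by mass is needed when an antibody pools single and double forms, whose changes can cancel. Ours requires both phosphates, so losing either removes the signal.
2. Run both batches together and image within the linear range, so intensities are comparable.
3. Divide phospho-ERK by total ERK to correct for abundance, then express each value relative to vehicle.
4. Accept the batch if its dose-response curve matches the current stock's within normal assay variation, because this signal directly tracks doubly phosphorylated ERK.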